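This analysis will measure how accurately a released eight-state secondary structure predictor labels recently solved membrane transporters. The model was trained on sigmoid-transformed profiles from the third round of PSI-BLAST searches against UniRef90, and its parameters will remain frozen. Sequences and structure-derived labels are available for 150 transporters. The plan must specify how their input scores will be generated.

Input preparation will follow the model's training recipe. Alternatives matter during model development: the eight-state network SecNet gains roughly two percentage points from combining the first two search rounds instead of using the third, and about half a point from untransformed scores. Agreement between laboratories is incomplete, so developers should validate those options locally.

Here the parameters are frozen, and changing the inputs would measure a mismatch with training. We will therefore generate third-round profiles, apply the sigmoid and report the fraction of residues labelled correctly.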